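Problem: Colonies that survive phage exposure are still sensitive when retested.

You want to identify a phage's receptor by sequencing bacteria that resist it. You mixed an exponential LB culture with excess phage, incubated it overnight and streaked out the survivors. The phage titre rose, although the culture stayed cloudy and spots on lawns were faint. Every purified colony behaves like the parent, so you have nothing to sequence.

Likely cause: The cells may display too little receptor in LB. Sensitive cells then survive and swamp the rare mutants, so picking more colonies seldom helps. A rising titre shows only that some cells were infected.

Remedy: Find conditions in which the phage clears the parent.

1. Start cultures at 10⁵ CFU/mL, with and without one phage per cell. Include LB and MOPS minimal medium with 20 mM acetate, calcium and iron, if your host grows in it.
2. Follow optical density for 24 hours. Divide the area under each infected curve by that of its control.
3. Choose a medium with a low ratio and visible clearing.
4. Repeat the selection in it, allowing 36–48 hours if it is minimal. Use it for precultures, purification and retesting too, because the parent can look resistant in LB.

Caution: The evidence comes from two related *Pseudomonas* phages on one strain, and other laboratories report mixed results. Confirm in your own system that the parent clears while purified survivors keep growing.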